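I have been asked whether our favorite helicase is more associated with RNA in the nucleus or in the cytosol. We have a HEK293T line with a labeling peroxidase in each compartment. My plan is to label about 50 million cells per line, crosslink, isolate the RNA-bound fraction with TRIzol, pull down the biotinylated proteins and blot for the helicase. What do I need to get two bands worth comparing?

Each band comes from protein that RNA holds at the interphase until RNase frees it, so crosslinking limits my signal. In HEK293T, UV at 400 mJ/cm² captures much less than mild formaldehyde and is no better at excluding actin or histone H3. Formaldehyde works in both compartments, though it won't tell me whether the helicase itself touches RNA. That claim would need a UV capture beside an uncrosslinked control. For the comparison, I will label, fix both lines in 0.1% formaldehyde for 10 minutes at room temperature, and quench with 125 mM glycine for 5 minutes.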